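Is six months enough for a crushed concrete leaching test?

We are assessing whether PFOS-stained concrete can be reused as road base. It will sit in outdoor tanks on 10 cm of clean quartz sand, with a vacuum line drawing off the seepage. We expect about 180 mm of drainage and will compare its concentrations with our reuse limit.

With that bedding, unsuitable concrete could pass. Drained sand captures PFOS at air-water interfaces, with each centimetre postponing breakthrough by around 65 mm of drainage. Yours needs about 650 mm, and you should aim below a tenth of your 180 mm. Leave the sand out and try stainless mesh over a perforated plate. The number is only a rough guide and that support is unproven, so verify that PFOS and bromide emerge together under a realistic unsaturated trickle. When you finish, extract any bedding with its pore water and add its PFOS to the measured release.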